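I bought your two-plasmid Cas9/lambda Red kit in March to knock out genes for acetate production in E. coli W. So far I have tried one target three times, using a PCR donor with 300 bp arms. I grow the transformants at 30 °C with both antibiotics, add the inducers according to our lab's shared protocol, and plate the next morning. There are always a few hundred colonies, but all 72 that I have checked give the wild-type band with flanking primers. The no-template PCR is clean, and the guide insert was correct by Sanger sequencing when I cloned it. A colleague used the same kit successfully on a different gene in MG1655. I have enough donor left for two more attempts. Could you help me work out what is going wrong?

My best bet is that Cas9 isn't killing unedited cells. Before using more donor, transform equal amounts of targeting and nontargeting guide plasmid without it, inducing as the kit specifies. Expect at least 100-fold fewer targeting colonies.

- If counts are similar, check the spacer and PAM against W, especially if designed from MG1655. Then retry with fresh Cas9 transformants, resequenced guide plasmid and any Cas9 inducer in the plates.
- If killing is strong, your colonies are probably escapers and Red is induced too late. It must be on before electroporation, so induce while growing the competent cells (typically 10 mM arabinose), then use about 400 ng donor.

Reamplify your donor now, and if killing stays weak, try two new guides alongside your colleague's, provided it matches W.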